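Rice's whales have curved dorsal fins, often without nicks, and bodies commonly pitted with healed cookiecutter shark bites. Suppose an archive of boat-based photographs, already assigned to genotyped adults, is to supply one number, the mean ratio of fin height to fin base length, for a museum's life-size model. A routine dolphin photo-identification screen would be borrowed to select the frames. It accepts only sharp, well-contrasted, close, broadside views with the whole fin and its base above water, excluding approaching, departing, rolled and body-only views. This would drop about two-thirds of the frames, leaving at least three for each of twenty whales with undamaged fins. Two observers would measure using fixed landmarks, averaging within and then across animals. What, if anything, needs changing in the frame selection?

The required quantity is a mean ratio of two lengths lying in the plane of the fin. Image scale cancels, so the selection needs to provide undistorted views with visible landmarks, without favouring a particular fin shape. A sound screen would give consistent ratios across frames and observers. A biased one could also do so if it admitted the same distortion repeatedly or retained unrepresentative animals.

Distortion comes mainly from orientation. An approaching or departing whale has a foreshortened base, which raises the ratio, while roll generally shortens the apparent height. The screen excludes both. A residual angle of ten degrees changes the affected length by only about 1.5 per cent. Camera elevation is similarly minor, since a lens three metres above the water at thirty metres looks down by about six degrees, costing roughly half a per cent of the height. Water hiding the lower fin would be more serious, but the whole fin and its base must be visible.

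Representativeness could suffer if a photo-identification screen demanded distinctive markings, because that would favour nicked fins in a species that often lacks them. The stated criteria, however, concern only image quality and viewpoint. Dropping body-only views would lose bite scars useful for recognising individuals, but these photographs are already assigned to genotyped adults, and such views contain no fin to measure. The retained fins are undamaged, and averaging within animals first prevents frequently photographed whales from dominating.

The remaining question is whether enough material survives. Losing two-thirds of the frames still leaves at least sixty photographs of twenty whales. If, for illustration, the ratio varied between adults with a standard deviation of ten per cent, the standard error of the mean would be a little over two per cent. That is about a centimetre on a fin half a metre tall, which is ample precision for a museum model. Restoring oblique or partly submerged views would add bias for little gain. The gradual merging of fin into back makes the base harder to define, but fixed landmarks and two observers already address that.

Nothing in the frame selection needs changing, and the screen can be used as proposed.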